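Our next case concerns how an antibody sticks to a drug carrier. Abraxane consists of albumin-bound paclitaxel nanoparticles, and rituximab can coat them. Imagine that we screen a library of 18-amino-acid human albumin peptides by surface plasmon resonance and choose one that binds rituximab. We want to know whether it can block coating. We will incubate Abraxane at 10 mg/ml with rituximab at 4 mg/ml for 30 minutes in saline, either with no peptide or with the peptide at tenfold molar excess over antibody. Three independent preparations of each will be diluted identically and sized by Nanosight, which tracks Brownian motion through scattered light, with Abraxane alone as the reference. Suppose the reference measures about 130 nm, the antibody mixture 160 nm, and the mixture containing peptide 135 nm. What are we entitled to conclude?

Nanosight converts the motion of individual scattering particles into hydrodynamic diameters. Free albumin, antibody and peptide are too small to track, so you are measuring the carriers and any aggregates. Your 30 nm increase corresponds to a 15 nm shell, about right for IgG. Some antibody-induced clustering could contribute, but that would still reflect interaction with the particles. If the peptide did nothing, you would expect about 160 nm in both antibody mixtures.

I would first consider whether the carriers survive measurement, because Abraxane dissolves when diluted far enough, potentially leaving only protein aggregates to track. That would undermine the comparison if it were extensive. However, your reference reads the expected 130 nm and the dilutions are identical, which favours surviving carriers. Keep the time after dilution matched, and check that counts are stable and comparable.

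The peptide could also lower the average without blocking anything, by forming small aggregates or eroding coated particles. It is present at roughly 0.27 mM, or 0.5 mg/ml, against roughly 90 mg/ml albumin if your 10 mg/ml refers to paclitaxel, so substantial extra solubilisation is unlikely. Aggregates would have to rival the strongly scattering carriers in tracked number and happen to bring the average close to the reference. That is less likely than inhibition, and should show as extra counts or a second population. Peptide alone and Abraxane plus peptide would check both possibilities.

You can reasonably conclude that the peptide prevents most of the rituximab-dependent size increase, which supports its blocking coating under these conditions and agrees with its binding by SPR. The fall from 30 nm to 5 nm does not mean 83% less antibody is bound, because diameter is not proportional to coverage. Claiming sequence specificity would need a scrambled peptide, and quantifying inhibition would need a measurement of particle-associated rituximab.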